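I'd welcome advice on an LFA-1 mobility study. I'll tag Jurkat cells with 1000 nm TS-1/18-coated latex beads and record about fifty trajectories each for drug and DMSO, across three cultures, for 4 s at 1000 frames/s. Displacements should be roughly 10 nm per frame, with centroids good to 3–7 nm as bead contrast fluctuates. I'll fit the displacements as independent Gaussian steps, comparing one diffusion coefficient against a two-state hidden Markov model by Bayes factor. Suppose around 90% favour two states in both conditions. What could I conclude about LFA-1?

You could not conclude that LFA-1 switches between mobility states. Your tracking noise could produce that result even if every receptor diffused uniformly.

Each displacement contains the errors of two positions, adding twice the localization variance. As precision varies from 3 to 7 nm, that contribution ranges from 18 to 98 nm². Against a true step variance of roughly 100 nm², the apparent diffusion coefficient would vary about 1.7-fold. If good and poor contrast persist over stretches of frames, 4,000 steps are ample to detect this, and your two-state model will win because only it can accommodate changing variance. Localization error also makes successive steps negatively correlated, violating the independence that both models assume.

Getting 90% in both conditions is consistent with a shared measurement artefact. It neither excludes real switching nor shows that the drug has no effect.

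Record immobilized beads with a similar range of contrast and run them through the same analysis. If they also favour two states, the measurement alone can generate your result. Check whether the inferred switches on cells coincide with contrast changes, then refit both models with explicit localization error that varies with each frame's contrast, since a fixed noise term would leave the problem in place. Switching that survives this, and persists at longer lags where diffusion outweighs the error, would support real changes in the mobility of bead-bound LFA-1.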